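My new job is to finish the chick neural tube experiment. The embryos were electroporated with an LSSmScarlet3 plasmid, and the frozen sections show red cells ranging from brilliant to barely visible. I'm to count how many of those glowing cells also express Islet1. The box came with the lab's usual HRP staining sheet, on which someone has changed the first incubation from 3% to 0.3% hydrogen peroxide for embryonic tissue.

That first incubation puts peroxide on a large Stokes shift red protein whose own fluorescence I need. Diluting it tenfold won't protect me: 0.3% can abolish LSSmScarlet3's signal within 15 minutes at room temperature, for all its resistance to acid and denaturants. I could have nothing left to count.

I'll replace HRP detection with a far-red fluorescent secondary, omit peroxide entirely, and block with serum. Before staining the box, I'll photograph one section before and after at identical settings, alongside a buffer-only section, and check that the faintest cells survive.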